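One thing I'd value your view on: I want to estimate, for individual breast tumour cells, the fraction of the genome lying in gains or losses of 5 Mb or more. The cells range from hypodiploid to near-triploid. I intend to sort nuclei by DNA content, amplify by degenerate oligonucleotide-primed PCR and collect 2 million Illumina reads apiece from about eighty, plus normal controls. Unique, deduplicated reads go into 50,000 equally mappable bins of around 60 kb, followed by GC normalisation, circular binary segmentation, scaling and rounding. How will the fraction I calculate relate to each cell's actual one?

Let me start with the counts. Two million reads over 50,000 bins is 40 per bin, or perhaps 20–30 after filtering. That's noisy for one bin, but a 5 Mb event spans about 80 bins and so collects roughly 2,000 reads, giving a counting error of 2–3%. DOP-PCR adds unevenness, but GC normalisation and averaging over that many bins should keep the error to several percent even if it doubles or triples. A single-copy change shifts the signal by 50% in a diploid cell and about 33% in a triploid one, so segmentation has a comfortable margin. Your normal nuclei will show the false-call floor, which should be near zero at this size.

The thing I'd think hardest about is the ploidy range. Read depth gives only relative copy number, so forcing a near-triploid cell to average two copies would put segments on the wrong integers. But you're sorting by DNA content, which gives you an independent ploidy estimate for the scaling, and the spacing between segment levels refines it. With that information, hypodiploid and near-triploid cells should both round correctly. Just use the same definition of gain and loss throughout, since a near-triploid cell is mostly gained relative to two copies but may be much less altered relative to its own baseline.

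What's left is small. Breakpoints will be off by a bin or a few, which is a few percent of the shortest events and much less for whole arms, and those errors go in both directions. Events very close to 5 Mb may fall on either side of your cutoff, but they contribute little to the total.

So your calculated fraction should closely match each cell's actual fraction of the mappable genome, probably within a few percentage points, with no substantial bias across that ploidy range.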